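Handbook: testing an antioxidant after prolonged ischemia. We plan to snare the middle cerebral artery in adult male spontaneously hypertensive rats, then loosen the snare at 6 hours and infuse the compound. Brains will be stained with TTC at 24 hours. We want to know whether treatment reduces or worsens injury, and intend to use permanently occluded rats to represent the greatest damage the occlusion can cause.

1. Do not treat permanent occlusion as the maximum. In these rats, 6-hour release gives infarcts about 1.5 times as large, although release at 2 to 4 hours roughly matches it. A harmless compound could therefore look toxic.
2. Check this locally, because labs get different results. Randomize pilot rats to 6-hour release or permanent occlusion with sham release. If confirmed reflow brings no excess, stop planning for one.
3. Confirm reflow visually, match anesthesia and feeding, and measure glucose before release, since it rises when fasted rats eat between surgeries.
4. Measure blind, 24 hours after occlusion onset, so that lesions are equally old. Sum (contralateral area − surviving ipsilateral area) × thickness across slices, and report swelling separately. Do not expect this edema correction to remove the excess.
5. Add an endpoint at 7 days or later before claiming extra tissue loss, since early size may not reflect final loss.
6. Most importantly, include vehicle rats released at 6 hours alongside the permanent group. They share the treated rats' reflow, so judge the antioxidant against them.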